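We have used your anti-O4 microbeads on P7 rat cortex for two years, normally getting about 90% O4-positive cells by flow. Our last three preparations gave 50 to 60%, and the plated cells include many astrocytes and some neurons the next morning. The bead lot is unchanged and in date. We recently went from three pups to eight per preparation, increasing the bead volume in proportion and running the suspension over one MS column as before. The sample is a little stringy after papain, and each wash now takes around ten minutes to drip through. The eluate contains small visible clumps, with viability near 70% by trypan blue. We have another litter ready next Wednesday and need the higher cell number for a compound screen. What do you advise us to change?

Your MS column is most likely overloaded and partly blocked by DNA and clumps, which trap negative cells that then elute with the positives. It holds about 10 million labelled cells at best, and sticky neural suspensions can clog it sooner. Switch to an LS column with a compatible magnet, or split the preparation over three MS columns.

The stringiness and low viability suggest the digestion is overcrowded too. Process two or three pups per tube with your original papain volume in each, keeping dissected tissue cold while you finish. Include DNase I at about 100 U/ml during digestion and gentle trituration, in buffer containing magnesium and calcium. Pass through a 70 µm strainer, count, and scale both beads and buffer to cell number.

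Just before loading, filter through a wetted 30 µm mesh and use cold, degassed buffer with 0.5% BSA. Washes should take a few minutes at most. If flow stalls, recover the cells, refilter and use a fresh column.

On Wednesday, check viability before loading, aiming above 85%, and remove dead cells first if it remains near 70%. Stain the input, flow-through and eluate for O4 before plating the screen. If purity is still low, pass the eluate over a second column, allowing for some cell loss.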